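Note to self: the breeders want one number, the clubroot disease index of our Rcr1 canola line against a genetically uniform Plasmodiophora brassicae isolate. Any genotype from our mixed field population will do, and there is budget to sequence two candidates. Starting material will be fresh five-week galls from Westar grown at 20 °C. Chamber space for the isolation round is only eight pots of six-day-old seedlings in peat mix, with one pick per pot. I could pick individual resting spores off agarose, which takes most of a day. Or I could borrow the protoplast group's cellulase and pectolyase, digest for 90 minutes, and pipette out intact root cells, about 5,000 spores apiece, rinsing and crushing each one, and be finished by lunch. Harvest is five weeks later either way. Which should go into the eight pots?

Let's follow each pick into its pot. A single resting spore is haploid, so any gall it produces should be uniform. But it has to be viable, germinate, reach a root hair and carry infection through to the cortex, and most fail. If we assume a fairly typical success rate of 10%, eight pots give a 43% chance of no gall at all, and at 5% that becomes 66%. We would lose five weeks finding out.

An intact root cell gives us about 5,000 spores, a modest dose but with far better prospects of infection. The enzymes attack plant walls and should spare the chitinous spore walls. Broken cells will release spores into the digest, and these could travel with our pick, though rinsing should remove most of them.

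The harder question is what the cell itself contains. Its spores may descend from one plasmodium, but with a mixed field population, coinfection or fusion followed by meiosis could leave several genotypes inside. We can't call the isolate uniform just because it came from one cell. Still, we have narrowed the population drastically, and infecting the next plant may narrow it again. Losing genotypes costs us nothing, since any one will do.

At harvest, then, the spore route risks leaving us nothing, while the cell route risks a mixture that we have the budget to detect. In a haploid organism, a mixture shows up as intermediate allele frequencies at single-copy sites. Both candidates could fail that test, and very rare variants could escape it, but we would probably have galls to test and to purify further.

We should put rinsed, crushed single cells into all eight pots. I'm fairly confident of getting galls and less sure of their uniformity, so we'll sequence spores from two separate galls deeply and measure the Rcr1 disease index only with one that shows a single genotype.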